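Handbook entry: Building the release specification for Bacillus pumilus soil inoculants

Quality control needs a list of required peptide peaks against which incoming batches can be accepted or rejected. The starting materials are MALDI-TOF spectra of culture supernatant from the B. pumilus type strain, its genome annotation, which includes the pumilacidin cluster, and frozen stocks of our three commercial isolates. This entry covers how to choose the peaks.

1. Measure each commercial isolate and require only peaks it reproducibly gives. Type strains can carry the cluster without showing pumilacidin, so neither their genes nor their spectra can set your specification.
2. Process a confirmed producer alongside to show that the procedure works.
3. Extract cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, because pumilacidins (a 14 Da ladder around m/z 1050–1150) stay mostly on cells.
4. Exclude supernatant bacillibactin (883.4) from the identity criteria, because many species make it.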